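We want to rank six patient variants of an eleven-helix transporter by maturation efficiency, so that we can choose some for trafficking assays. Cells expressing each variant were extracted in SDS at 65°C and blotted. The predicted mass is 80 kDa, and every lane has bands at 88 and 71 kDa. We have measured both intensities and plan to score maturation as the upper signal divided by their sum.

Let M be the glycosylated monomer, which can run below prediction because its helices bind SDS atypically. Suppose heated extraction converts a fraction f, possibly most, into an aggregate running about a quarter higher. Then U = fM and L = (1 − f)M, so the score U/(U + L) equals f. You would be ranking aggregation.

Since f depends on handling, vary the handling. Extract membranes in 1% dodecyl maltoside at 4°C, denature overnight in reducing SDS buffer unheated, and run beside the original lysates. If U falls as L rises, discard the score and assess maturation by glycosidase digestion of gentle extracts, with mock controls.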